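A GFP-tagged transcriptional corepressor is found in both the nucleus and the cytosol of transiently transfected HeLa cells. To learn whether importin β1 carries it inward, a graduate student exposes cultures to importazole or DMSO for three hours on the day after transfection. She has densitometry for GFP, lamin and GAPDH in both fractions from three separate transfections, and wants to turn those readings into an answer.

Divide nuclear retention by cytosolic retention, and run a non-nuclear GFP fusion from the same promoter alongside. The reason follows from what makes a band.

With clean fractions, the lamin-normalised nuclear signal N is proportional to Tf, where T is total tagged protein and f is its nuclear share. The GAPDH-normalised cytosolic signal C is proportional to T(1 − f). Suppose treatment multiplies T by a and changes f to g. Then:

N_drug / N_DMSO = a × g/f

C_drug / C_DMSO = a × (1 − g)/(1 − f)

Reading either band alone assumes a = 1, but importazole can lower a within three hours, enough to weaken even the cytosolic band. Division removes a:

R = g(1 − f) / [f(1 − g)]

Thus R falls below one only when the nuclear share shrinks. Infer impaired import if that happens reproducibly, the nuclear signal clearly exceeds the control's background, and the control shows no similar nuclear loss.

The control's cytosolic retention estimates a. Because reports of the decline are mixed and proteins can differ, also measure a directly in whole lysate for both constructs.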